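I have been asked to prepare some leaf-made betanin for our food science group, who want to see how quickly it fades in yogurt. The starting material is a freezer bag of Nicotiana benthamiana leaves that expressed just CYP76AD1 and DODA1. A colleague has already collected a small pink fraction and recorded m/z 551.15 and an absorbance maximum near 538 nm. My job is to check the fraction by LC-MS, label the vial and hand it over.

Before I write that label, I need to ask what attached the glucose. Neither introduced enzyme does that, so the leaf did. In this species the likely result is gomphrenin I, probably because a resident glucosyltransferase prefers position 6 of betanidin. Betanin needs position 5. My colleague's numbers fit either compound, as would a fragment at 389, so repeating those measurements could send the yogurt work ahead under the wrong name.

What I need is retention time against both standards. I will get betanin and gomphrenin I, using beetroot and Gomphrena globosa flowers as sources if necessary. Once they separate cleanly on our C18 column, I will inject the fraction under identical conditions. Then I will mix one portion with each standard and see which leaves a single, larger peak.

The case for gomphrenin I is not firmly established, so the vial stays marked "betacyanin" until then. If the group specifically needs betanin from leaves, I should make a fresh batch with a 5-O-glucosyltransferase added.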